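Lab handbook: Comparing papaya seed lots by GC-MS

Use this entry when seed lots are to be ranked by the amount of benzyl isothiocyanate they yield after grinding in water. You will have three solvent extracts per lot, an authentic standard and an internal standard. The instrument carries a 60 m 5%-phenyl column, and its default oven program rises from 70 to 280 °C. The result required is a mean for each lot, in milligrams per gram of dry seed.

1. Check the analyte before choosing the oven program. Sulforaphane breaks down to 3-butenyl isothiocyanate in a hot column, so it is quantified with the oven kept at 150 °C until it elutes. That reaction depends on its sulfoxide group. Benzyl isothiocyanate has no such group and tolerates ordinary GC temperatures, so the default ramp is right for this assay.

2. Dry the extracts over anhydrous sodium sulfate and transfer them to capped vials. Water and seed particles make injections less repeatable and foul the liner.

3. Prepare at least five calibration levels covering the expected range. Give every calibrant and extract the same concentration of internal standard, so that area ratios correct for differences in injected volume.

4. Load the default program, starting at 70 °C and rising at 10 °C/min to 280 °C. Stay at the top long enough to clear heavier seed components. Use the normal split injection and transfer line settings. Pausing at 150 °C would lengthen each run without saving any analyte.

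5. Inject a solvent blank and then the calibrants. The blank reveals background or carryover, and the calibrants supply the retention time, reference spectrum and response curve.

6. Run the extracts in random order, with a mid-range standard at regular intervals. This keeps instrument drift from looking like a difference between lots.

7. Confirm the peak by retention time and mass spectrum. Integrate m/z 91 and use m/z 149 as a qualifier, because many other aromatic compounds also give m/z 91.

8. Convert each area ratio to a concentration, multiply by the extract volume and any dilution factor, and divide by the dry seed mass. Prepare a more dilute aliquot of any extract above the top calibrant, since the curve is valid only within its range.

9. Report each lot's mean and standard deviation, and rank the lots on the results from the default ramp.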